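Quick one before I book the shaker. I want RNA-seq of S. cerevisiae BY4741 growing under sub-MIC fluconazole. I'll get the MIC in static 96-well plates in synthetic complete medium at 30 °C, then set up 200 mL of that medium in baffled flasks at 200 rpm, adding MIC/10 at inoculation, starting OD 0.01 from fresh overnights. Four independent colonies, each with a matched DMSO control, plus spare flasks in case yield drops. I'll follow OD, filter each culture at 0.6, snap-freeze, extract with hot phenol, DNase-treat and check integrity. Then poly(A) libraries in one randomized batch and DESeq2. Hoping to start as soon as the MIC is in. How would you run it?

The first thing to weigh is whether a static plate MIC carries over to a baffled flask. Ergosterol synthesis needs oxygen, and azole endpoints shift with inoculum and reading time, so MIC/10 may not represent quite the same stress in both. However, you've matched medium and temperature, a tenfold margin makes growth arrest unlikely, and your OD curves will show the actual effect. The response could be mild, but that would still answer your question at this dose.

Fluconazole also acts with a lag, because existing ergosterol must be diluted by growth. Going from OD 0.01 to 0.6 gives about six doublings, which should allow a response to develop and the overnight expression pattern to fade. The drug is stable and reasonably water soluble, so substantial loss to plastic or glass is unlikely. DMSO can affect membranes and transcription, but your matched controls account for that. BY4741 has impaired HAP1, which influences sterol gene expression, but this limits generalisation to other strains without confounding your comparison.

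At harvest, both arms should still have ample glucose, and collecting at equal OD avoids comparing different growth phases. Filtration can trigger starvation or stress responses if cells linger on the membrane, but prompt filtering and snap-freezing leave little time for that. Altered sterols are unlikely to bias a lysis as harsh as hot phenol. Heating with divalent cations during DNase inactivation can fragment RNA and skew poly(A) libraries, but your integrity check comes afterwards and should reveal it. Each flask holds very roughly a billion or more cells, so yield should be plentiful.

I would book the shaker and go ahead as planned once the MIC is in. I'm fairly confident the design will give an interpretable comparison, with the main remaining risk being a modest transcriptional response at this dose.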